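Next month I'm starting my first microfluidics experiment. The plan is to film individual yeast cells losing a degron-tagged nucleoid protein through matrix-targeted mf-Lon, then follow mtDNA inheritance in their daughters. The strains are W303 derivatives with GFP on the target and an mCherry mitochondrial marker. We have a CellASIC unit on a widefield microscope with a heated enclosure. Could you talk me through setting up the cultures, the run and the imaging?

Build the run around a switch to low-adenine or adenine-free medium. Mitochondrial mf-Lon degradation is induced by adenine depletion, which ade2-1 W303 reaches naturally in a flask, but perfusing complete medium will probably keep it off. Check that your strains are ade2, then pilot 0, 2 and 5 mg/L adenine with 1% glucose in flasks, following GFP and budding hourly. Expect loss to begin after two to three hours at 0 to 2 mg/L. Confirm this on the chip, where even low adenine is constantly replenished.

1. Grow cells at 30°C to OD600 0.2 to 0.5 in filtered, low-fluorescence SC glucose with 50 mg/L adenine, which keeps degradation off and suppresses the autofluorescent ade2 pigment.
2. Warm the enclosure for two hours. Prime a haploid yeast plate, load at about OD600 0.1 using 8 psi for 5 seconds, and perfuse at 2 psi. Choose sparse fields so daughters have room.
3. Record two hours of baseline, then switch to your depletion medium for the time the pilot indicated, probably about four hours.
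4. Restore adenine and film another six to eight hours. Starved cells stop dividing, so most daughters will come during recovery, when the target may also return.
5. Use a 60x or 100x oil objective with hardware autofocus. Take brightfield every 5 minutes and fluorescence every 15 to 20, starting with 9 to 11 slices 0.5 µm apart and 50 to 100 ms at low power.
6. Measure background-subtracted GFP within the mCherry mask, avoiding the vacuole, where pigment collects and fluoresces in the mCherry channel.

Run no-protease and degron-free controls in neighbouring chambers to separate degradation from bleaching, starvation effects and changes that mf-Lon itself can cause in nucleoids. Compare with a rarely imaged field to catch phototoxicity.

You will also need an independent mtDNA readout, because your GFP disappears and mitochondria are inherited even without DNA. The simplest is DAPI staining on the chip at the end, checked against a rho0 strain. For continuous tracking, start building an mtDNA reporter in a third colour now. Either way, plate a parallel flask culture and score petites to confirm what you see.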